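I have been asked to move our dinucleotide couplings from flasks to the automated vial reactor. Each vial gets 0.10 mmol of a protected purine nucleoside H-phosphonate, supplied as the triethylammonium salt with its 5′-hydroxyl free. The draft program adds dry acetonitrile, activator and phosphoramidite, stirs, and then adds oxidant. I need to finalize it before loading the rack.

The program assumes that every powder dissolves, but these salts may barely enter acetonitrile. The robot would then dose amidite onto a slurry, and extra pyridinium trifluoroacetate or ethylthiotetrazole would leave that problem untouched. I will give the salts the acid and pyridine treatment normally used for detritylation, although none has a trityl group.

Provided its protecting groups tolerate acid, each portion gets 1.2 mL of dichloromethane, 18 µL of water and 1.2 mL of 6% dichloroacetic acid in dichloromethane. After 10 minutes I will add 145 µL of pyridine, evaporate, and co-evaporate three times with anhydrous acetonitrile. There must be no wash or cartridge cleanup, because the leftover pyridinium dichloroacetate probably activates the amidite.

The revised program will dispense 0.25 mL of dry acetonitrile and pause so that I can confirm dissolution. It will then add 0.13 mmol of amidite in 0.75 mL, with no activator, and stir for 10 minutes before oxidation.

The evidence for this treatment is narrow, so I will check a pilot vial before oxidation for the phosphite signal near 140 ppm by phosphorus NMR.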